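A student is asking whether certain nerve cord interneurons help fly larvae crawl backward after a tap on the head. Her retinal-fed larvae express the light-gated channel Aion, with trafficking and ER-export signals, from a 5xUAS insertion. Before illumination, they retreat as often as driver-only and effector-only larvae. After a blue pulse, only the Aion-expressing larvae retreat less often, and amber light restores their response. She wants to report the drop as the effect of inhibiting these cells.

1. How do these changes in behavior arise? Blue light opens Aion, which keeps inhibiting the cells until amber light closes it. The drop is measured from whatever the larvae could do beforehand.

2. When would that drop mislead? Strong expression, such as 20xUAS Aion with these signals, can depress unlit behavior and shrink the apparent effect. One would then exclude stray light and, if necessary, reduce expression.

3. Does she need to change anything? No. She uses 5xUAS, and her larvae start level with both controls. She can report the drop as intended.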